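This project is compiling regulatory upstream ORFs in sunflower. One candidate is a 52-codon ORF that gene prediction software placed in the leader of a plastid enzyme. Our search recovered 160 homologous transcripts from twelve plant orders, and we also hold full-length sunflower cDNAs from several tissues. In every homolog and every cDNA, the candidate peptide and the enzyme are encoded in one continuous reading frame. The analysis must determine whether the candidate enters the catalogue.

Exclude the candidate and annotate it as the enzyme's N-terminal segment. Exclusion on grounds of fusion is risky when fused transcripts are a minority among separate ones, because authentic regulators can be joined to the main ORF in about a quarter of records. Such mixtures call for a cutoff calibrated on known regulators, with borderline candidates retained for testing. Our data contain no mixture. Every observed transcript, including those from sunflower, is continuous, and the separate ORF exists only in a software prediction.

We will therefore follow ordinary curation practice. We will align the cDNAs to the genome, locate the splice boundary or sequence error that introduced the predicted stop, and amend the model. We will then translate the corrected coding sequence and confirm that it aligns with homologous proteins through the N-terminal region.

The exclusion log will list the candidate as a misannotated protein fragment and cite the supporting transcripts. Its conservation is adequately explained by its place in the enzyme, and no reporter work is scheduled for it.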